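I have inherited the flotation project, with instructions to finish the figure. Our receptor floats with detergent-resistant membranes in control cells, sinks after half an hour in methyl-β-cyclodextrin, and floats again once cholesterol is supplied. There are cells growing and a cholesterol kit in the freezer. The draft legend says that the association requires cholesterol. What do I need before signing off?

Above all, I must measure phosphatidylcholine and sphingolipids along with cholesterol. Gentle cyclodextrin treatment can lower them while bulk cholesterol appears steady, and the kit would miss that. Our rescue settles little, because extra cholesterol might compensate for another missing lipid.

I'll grow vehicle, treated, add-back and time-matched recovery dishes beside the gradient dishes on three separate occasions. I'll pellet their membranes without detergent, quantify each class per milligram of protein, and take 1 − treated/vehicle as its loss. Flat cholesterol won't make me raise the dose or skip the gradients, though it could conceal a loss at the cell surface.

If cholesterol alone drops, and add-back normalizes both it and flotation, the legend has support. If other lipids drop, I'll describe a cyclodextrin-sensitive association reversed by cholesterol loading, then try reducing cholesterol synthesis. I should also look for cholesterol overshoot or lingering deficits after add-back.

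The evidence for this pattern is thin and varies between labs, so only my measurements can tell me whether it applies here.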